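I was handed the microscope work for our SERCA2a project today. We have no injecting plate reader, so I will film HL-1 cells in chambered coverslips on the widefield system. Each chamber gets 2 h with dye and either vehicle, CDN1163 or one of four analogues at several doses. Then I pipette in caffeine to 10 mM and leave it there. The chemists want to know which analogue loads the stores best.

Above all, I need a half-decay time beside every amplitude, with both judged against vehicle. My instinct was to call CDN1163 100%, but high doses drag half-decay out from a few seconds towards a minute. That swells integrated intensity and perhaps the peak, so an analogue that simply improves loading could look inferior.

Using a camera won't change this. With caffeine in the bath, clearance still relies mostly on Na⁺/Ca²⁺ exchange. CDN1163 might slow that exchanger, though my movies cannot prove it.

I'll take 10 s of baseline and a frame every second, piloting the top CDN1163 dose for three minutes to see how slow it is here. For each chamber, ΔF is peak minus baseline, and my score is 100 × ΔF divided by the matched vehicle mean. Half-decay runs from the peak until half of ΔF is gone. If the movie ends first, I'll record a lower bound.

Doses exceeding twice the vehicle time stay out of my ranking. That threshold is unvalidated, so I'll check it against my replicate scatter.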